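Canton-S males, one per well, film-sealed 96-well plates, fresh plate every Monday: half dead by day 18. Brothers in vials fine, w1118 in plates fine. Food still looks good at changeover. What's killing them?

My best bet is that they are getting stuck in condensation, which builds up in sealed wells. Week-old food can also look fine while being tacky. Strains differ in tolerance, so weekly changes can suit w1118 yet fail Canton-S. Poor ventilation is the next suspect.

For the next run, transfer every strain on Monday, Wednesday and Friday, let plates dry before sealing and use about 2% agar. Survival should improve, though it may not match vials. Larger wells are unlikely to help.

Condensation isn't certain to be the cause, so run about 30 males each for four weeks with your current setup, transfers every two or three days, and extra pinholes. Check daily for droplets and fresh deaths with stuck wings or legs, which suggest trapping. Rescue by transfers implicates droplets or the food surface, while rescue by pinholes implicates moisture or air exchange. If neither test helps, confinement itself may be responsible, so house them singly in vials.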